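Reporters targeted to the endoplasmic reticulum are meant to show which root cells use a promoter. With mCherry, part of the product ends up unconfined and spreads next door, drawing a halo that is easily mistaken for weak expression.

Sperm fluorescence is meant to identify transgenic marmosets. But a male with a transgenic littermate can have glowing sperm with no detectable transgene, possibly coated with protein by his sibling's immune cells. Both readouts trust light that can persist away from its supposed source.

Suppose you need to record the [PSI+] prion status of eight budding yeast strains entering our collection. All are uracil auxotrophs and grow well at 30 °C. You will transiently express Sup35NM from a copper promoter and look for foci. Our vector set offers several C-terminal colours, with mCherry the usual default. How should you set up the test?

This test also takes fluorescence as proof that its source is present. The source is now intact Sup35NM, and the counterpart of the halo is a cytoplasmic glow, probably from cleaved fragments that cannot aggregate. Here the stray light produces false negatives: known [PSI+] strains mostly look diffuse with mCherry, so that pattern cannot certify [psi-].

1. Choose Sup35NM-GFP or Sup35NM-TagRFP-T.
2. Put the same construct into known [PSI+] and [psi-][pin-] strains.
3. Induce everything with 50 µM copper sulfate, just long enough for clear foci in the positive.
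4. Compare the fractions of cells with foci, and enter a negative only when the positive control has worked.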